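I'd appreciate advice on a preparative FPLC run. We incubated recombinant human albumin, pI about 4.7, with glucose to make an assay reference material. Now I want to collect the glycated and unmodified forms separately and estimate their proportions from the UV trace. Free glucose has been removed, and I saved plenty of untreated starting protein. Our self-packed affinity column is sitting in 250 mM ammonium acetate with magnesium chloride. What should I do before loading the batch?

Scout a leaner buffer with small loads. With boronate resin, your present salts may carry unmodified albumin into the product pool and exaggerate its yield. Drop the magnesium, switch to 100 mM ammonium acetate at pH 8.6, and adjust until untreated albumin binds as little as reproducible runs permit. Budget for 400 mM sorbitol to recover everything bound, then divide that peak's area by the combined peak areas. Most glycated protein may well still bind, but these values come from one enzyme on an analytical column. Verify both pools by intact mass before scaling up.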